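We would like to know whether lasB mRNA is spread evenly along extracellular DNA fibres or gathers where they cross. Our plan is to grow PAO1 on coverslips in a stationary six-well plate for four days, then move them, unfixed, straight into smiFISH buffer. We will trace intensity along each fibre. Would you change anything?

Yes, put a partial DNase I digestion ahead of the buffer. At this age, static PAO1 biofilms show lasB labelling on their fibres only after that treatment. Going straight to hybridisation would give you background traces at crossings and everywhere between them.

Incubate the coverslips in 0.05–0.1 mg/mL bovine pancreatic DNase I at 37°C for half an hour, then rinse. Probe intensity increases by as much as about fivefold, and the strands remain visible for tracing, though some may look broken.

Follow with 15 minutes at 22°C in fresh 40% formamide in 1× SSC, and an overnight hybridisation at 37°C with FLAP-annealed probes. Wash and counterstain for 15 minutes in 2 µM TOTO-1.

The new fluorescence is not necessarily all mRNA, so run sense probes on another digested coverslip at matching settings. If they label about equally well, withhold the mRNA interpretation. Keep an untreated coverslip to show what native crossings look like, and take your intensity traces from the digested ones.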